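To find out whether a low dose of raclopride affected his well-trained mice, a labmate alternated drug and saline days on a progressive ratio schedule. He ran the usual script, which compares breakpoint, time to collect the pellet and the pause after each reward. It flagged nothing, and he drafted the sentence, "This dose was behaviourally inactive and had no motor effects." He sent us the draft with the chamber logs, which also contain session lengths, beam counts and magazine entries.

Neither claim follows yet, because everything in the script measures the practised task. A dopamine antagonist can leave that routine intact at an exposure that already reduces unprompted movement. Even the trip to the pellet is cued and well learned, which may be why it can miss motor suppression.

He should return to the logs and calculate counts per minute separately for the front beam, rear beam and magazine. Totals will mislead, as sessions stop whenever the mouse gives up. For each zone, he should then estimate the within-mouse difference between raclopride and its accompanying saline days, with a confidence interval.

Lower rates would mean that the dose is active despite the stable breakpoint. A decline everywhere would suggest general motor suppression, whereas one restricted to the response end would point towards task engagement. Activity is not always the more sensitive measure, and support for that ordering is modest, so his own logs must decide. Until then, the sentence should say only, "We detected no change in trained task performance."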